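Alkaline pyridine has a simple job in yeast assays: it recovers heme stuck to cells, so we can see how much they have reduced. Apply it at 40%, though, and the signal creeps upward, probably because damaged cells spill their own reducing compounds. A harsh measuring procedure can produce something we then mistake for biology.

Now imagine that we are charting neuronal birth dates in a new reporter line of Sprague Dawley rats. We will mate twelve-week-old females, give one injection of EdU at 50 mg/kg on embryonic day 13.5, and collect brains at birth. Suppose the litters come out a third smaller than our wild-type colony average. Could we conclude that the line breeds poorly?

Notice that our means of observation enters the very animals we are counting. Given in sufficient amount, a probe can injure its host, and the injury then looks like a property of that host. For pyridine, read EdU, and for yeast, embryos. We might underestimate the fertility of a perfectly good line.

The remedies differ a little. You can both dilute pyridine and quickly spin the yeast out of it, but EdU stays in DNA, which leaves us with the dose.

In pregnant rats, just one injection above roughly 25 mg/kg can mean fewer pups, probably because dividing cells are harmed. Don't count on a later injection for protection, and don't begin by buying more females. Come down to 10 to 25 mg/kg, where neurons remain clearly labelled and litters are little changed, and judge the line's fertility from uninjected dams.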